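Three layers can form when drugs are extracted from heavily salted plasma: water above, detergent in the middle and more water below. Decanting removes only the top one, so an analyst who calls the remainder extract overstates its volume.

Similarly, polyamine coatings on nanotubes are overestimated from weight lost on heating in oxygen, probably because some nanotube carbon burns with them. Each method gives a single name to a quantity with two contributors.

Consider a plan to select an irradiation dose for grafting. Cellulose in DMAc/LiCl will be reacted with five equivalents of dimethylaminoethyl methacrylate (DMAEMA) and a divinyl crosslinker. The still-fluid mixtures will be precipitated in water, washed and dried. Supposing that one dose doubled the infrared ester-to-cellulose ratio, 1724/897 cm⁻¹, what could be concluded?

Here all retained polymer is being treated as attached polymer, so growth in any other insoluble form would pass for grafting. The counterpart of the bottom layer and the nanotube carbon is PDMAEMA microgel, caught inside the precipitated cellulose. It can dominate the ester band and exaggerate irradiation's effect. Doubling would show more retained PDMAEMA, while grafting might have changed little.

To compare doses, take out these roughly 30 µm particles while the cellulose remains in solution. Each mixture is diluted fivefold with DMAc/LiCl, centrifuged for ten minutes at 1,450 × g and filtered at 10–16 µm before it meets water. The ratio of the washed, dried soluble fraction is then reported as a relative grafting index, with the microgel mass listed separately.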